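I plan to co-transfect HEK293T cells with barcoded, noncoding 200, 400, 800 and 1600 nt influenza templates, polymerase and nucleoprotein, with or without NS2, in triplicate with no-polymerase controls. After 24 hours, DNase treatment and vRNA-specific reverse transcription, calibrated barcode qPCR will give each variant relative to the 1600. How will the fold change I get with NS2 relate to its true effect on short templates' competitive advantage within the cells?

Your qPCR responds to any amplifiable copy of a barcode, including residual plasmid and vRNA transcribed directly from it by the cell. If NS2 changed only overall replication, a fixed background could shift your ratios without any change in length preference. That requires background to be a substantial share of the signal, however, and active polymerase normally amplifies these templates well above it. DNase and strand-specific reverse transcription limit stray signal, and your no-polymerase wells show what remains. Check the 1600 especially: background below roughly a tenth of its signal in both conditions could barely distort a twofold effect.

NS2 might also change replication of the 1600 itself, but competitive advantage is relative, so that belongs in your answer. An equal effect on all lengths leaves the ratios unchanged, whereas a selective loss of the 1600 really does favour the shorter templates. Constant differences in plasmid input or detection efficiency cancel between conditions.

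Your fold change should therefore be a good estimate of NS2's true effect on short templates' advantage over those 24 hours, with a value near one if there is no effect. Report it as relative to the 1600, since the ratios alone cannot say whether short templates rose or the long one fell.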